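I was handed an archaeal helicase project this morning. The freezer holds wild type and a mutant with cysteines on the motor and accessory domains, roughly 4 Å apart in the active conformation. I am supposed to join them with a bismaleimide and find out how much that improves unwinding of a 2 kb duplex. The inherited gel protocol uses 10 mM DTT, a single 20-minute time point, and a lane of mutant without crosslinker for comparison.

That comparison lane worries me most. Thiols so near each other can oxidize unaided, trapping the very conformation I want to test, and 10 mM DTT may not reopen them. I should expect the lane to look locked. If a quarter of the molecules are, I can see fourfold activation at best, assuming additive activities and equally effective locks.

First, I need earlier time points. At something like 40 base pairs per second, 2 kb takes 50 seconds plus loading. I'll sample several times within the first minute, try 10–500 nM enzyme, and have single-stranded DNA binding protein ready if the ends are blunt.

Second, my crosslinked sample has to be properly made. Oxidized cysteines won't react with maleimides, so I'll reduce thoroughly, strip out the reductant and add crosslinker straight away.

Third comes the decisive experiment. I'll run untreated mutant, crosslinked mutant and wild type through 0, 10, 25, 50, 100 and 150 mM fresh DTT. The chemical link should hold throughout. If only the untreated mutant fades, that points to a disulfide. If everything fades, I'm inhibiting the assay.

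Fourth, I'll pick the mildest concentration and shortest incubation that put the untreated-to-crosslinked ratio on its low plateau. My opening guess, still untested, is 100 mM at pH 8 for 30–60 minutes at room temperature.

Fifth, that DTT stays in both reactions, because dilution could let the bond return. If unwinding can't tolerate it, I'll make a single-cysteine version in the same background. I could also cap the reduced thiols, using that version to check that capping is harmless.

Finally, I'll acid-quench protein from the finished assay mix, alkylate it in denaturant, and run a nonreducing gel beside oxidized and reduced standards.

I may need upward of 50 mM, but that figure is borrowed from one helicase in hot amplification reactions, with the disulfide largely inferred. My titration will set the number.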